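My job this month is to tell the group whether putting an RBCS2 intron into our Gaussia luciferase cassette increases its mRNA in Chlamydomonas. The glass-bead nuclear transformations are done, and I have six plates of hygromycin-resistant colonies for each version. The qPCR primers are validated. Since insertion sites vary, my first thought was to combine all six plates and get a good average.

I should rank equal numbers of clones by luciferase and, if expressers are rare, take RNA only from the leaders. My grand average could consist mainly of cells making no transcript. Background would then flatten the qPCR ratio, although the more sensitive enzyme assay might still show an intron benefit. I cannot guess my rate, because it could be under one in twenty or as high as four in five.

I'll start 160 random colonies per version in 96-well plates. On day three, I'll score parent-subtracted luminescence per unit chlorophyll. Five positives require about 5/f colonies, where f is the positive fraction, so a 2% rate would mean about 250 for both versions.

Expression can fade, so each top five gets retested before I pool equal cell numbers for DNase-treated RNA. Each pool counts once, and replicates need fresh transformations. I'll present 2^(−ΔΔCq) for top expressers, with f and the leftover colonies' pooled activity listed separately.

This concern has little direct testing, and not every lab sees it. I'll verify that my amplification exceeds parent and no-reverse-transcriptase backgrounds and rises with activity.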